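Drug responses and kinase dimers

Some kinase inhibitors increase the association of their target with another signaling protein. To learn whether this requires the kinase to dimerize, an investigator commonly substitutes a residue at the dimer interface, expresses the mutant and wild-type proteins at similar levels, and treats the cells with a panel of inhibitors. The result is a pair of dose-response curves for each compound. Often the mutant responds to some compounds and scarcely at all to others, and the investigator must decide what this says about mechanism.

A flat mutant curve cannot be attributed to lost dimerization until the compound is known to bind the mutant. Substitutions outside the drug pocket can lower affinity, probably through conformational coupling. BRAF R509H, for example, tends to bind type I inhibitors roughly fivefold more weakly, while binding type II inhibitors normally. Equal expression therefore does not ensure equal occupancy, and validation must be repeated for every compound.

Begin with binding, the most consequential control. Label each purified kinase domain with a europium anti-tag antibody and measure the Kd of a fluorescent ATP-site tracer by time-resolved FRET. Each protein needs its own value, because tracer affinity can also change. Displace the tracer with inhibitor and calculate Ki = IC50 / (1 + [tracer]/Kd). The equation assumes little ligand depletion, and IC50 values near the protein concentration can hide differences.

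Next, measure cellular dimerization of both proteins, for instance by kinase-domain BRET, throughout the experimental dose range. Some inhibitors can dimerize a supposedly monomeric mutant.

Then divide mutant by wild-type values for Ki, dimerization EC50 and response EC50, and inspect unnormalized amplitudes. Extend dosing where affinity has fallen, since a displaced curve can appear flat.

Interpret these results jointly. Weakened binding confounds a lost response unless both proteins are demonstrably saturated. Persistent dimers make a retained response inconclusive. With binding intact and dimers abolished, loss supports dependence and retention supports independence. A cellular shift far exceeding the binding shift remains suggestive until comparable cellular occupancy is confirmed. Affinity shifts are known for few compounds on engineered domains and should not serve as correction factors.

Finally, ask whether a dimer-enhancing mutation, such as BRAF E586K, raises the drug-free readout, and whether dimerization and response potencies correlate across compounds. Both can support a contribution without proving necessity. If no mutant passes the binding and dimerization controls, report the requirement as unresolved.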